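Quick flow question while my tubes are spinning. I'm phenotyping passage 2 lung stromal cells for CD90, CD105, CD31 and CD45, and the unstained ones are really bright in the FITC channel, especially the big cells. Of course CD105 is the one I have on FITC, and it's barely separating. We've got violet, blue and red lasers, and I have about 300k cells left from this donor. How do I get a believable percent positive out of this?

Move CD105 to APC or Alexa Fluor 647, because large stromal cells autofluoresce strongly in FITC and much less under the red laser. Use unstained cells, since bound FITC antibody may block the replacement.

Try CD90 on BV421, CD31 and CD45 together on PE-Cy7, and a near-infrared viability dye, leaving FITC empty. Allow 150k cells for the full stain, 100k for a CD105 fluorescence-minus-one (FMO) control and 50k unstained, and compensate with beads. Gate live singlets, keep the big cells and set the threshold at about 0.5% positive in the FMO.

If everything is already stained, plot FITC against an empty violet-excited green channel and gate diagonally using unstained cells. If they still overlap, report the median fluorescence shift, as percent positive will be an underestimate. Replate any spare cells for a repeat.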